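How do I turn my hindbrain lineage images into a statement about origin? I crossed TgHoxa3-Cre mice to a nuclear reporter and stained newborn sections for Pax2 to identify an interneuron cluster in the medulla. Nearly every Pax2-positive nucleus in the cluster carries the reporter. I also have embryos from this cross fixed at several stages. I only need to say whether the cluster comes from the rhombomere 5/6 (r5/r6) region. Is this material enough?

Yes, you can do the standard analysis with what you have. This driver causes trouble when someone uses unlabeled cells to exclude r5/r6. It does not recombine caudal r6, so that claim needs a line with verified full coverage, such as MafB-Cre. Your cluster is almost entirely labeled, which leaves no missing population for the gap to explain.

1. Look at the reporter in your embryos at about the time the neurons are specified, for example E11.5. Confirm that the hindbrain domain sits where expected, since its edges can shift with reporter and genetic background.

2. Outline the cluster in the newborn sections using anatomy and Pax2, with the reporter channel hidden. Sample its whole length so that bright regions do not steer your choice of sections.

3. Score individual nuclei for both signals. Use thin optical sections so that overlapping neighbors are not mistaken for one double-positive cell.

4. For each mouse, divide the number of nuclei positive for both reporter and Pax2 by the total number of Pax2-positive nuclei in the outline. Present those fractions with the animal as the replicate.

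5. Check for Cre expression in the differentiated neurons, using your staged embryos and newborn tissue. This is routine in lineage tracing, because a permanent reporter records late Cre activity just as it records activity in progenitors.

6. If the fractions are consistently high and there is no sign of late expression, state that the cluster derives predominantly from the r5/r6 region. Report the occasional unlabeled cell without assigning it an origin, as it may simply have escaped recombination.

Separating r5 from r6 would take a comparison with Egr2-Cre, which marks r3 and r5. Your question does not require that distinction, so there is no need to breed more lines.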